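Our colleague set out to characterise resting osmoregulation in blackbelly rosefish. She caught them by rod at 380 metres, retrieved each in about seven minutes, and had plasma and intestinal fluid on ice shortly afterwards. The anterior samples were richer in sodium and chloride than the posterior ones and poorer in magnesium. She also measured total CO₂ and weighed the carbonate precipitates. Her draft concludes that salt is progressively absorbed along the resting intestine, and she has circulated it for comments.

She should repeat the fluid measurements on fish allowed to recover at habitat temperature before drawing that conclusion. A retrieval this brief can apparently drive seawater into the intestine, with no swim bladder expansion required. The anterior fluid gains NaCl and its magnesium is diluted, which yields just the pattern she describes. Prompt dissection cannot undo something that happened on the line.

Her present data allow one check. Gut and plasma osmolality should be nearly equal in a resting fish, so an anterior excess of roughly 100 mOsm/kg would strengthen the suspicion. Plasma osmolality may itself be elevated by capture.

If rosefish survive retrieval, the new work should run as follows.

1. Move most of the catch directly into aerated seawater at bottom temperature, and sample the remainder aboard for comparison.
2. Keep the tanks quiet and sample on several dates from about nine days to seven weeks. The shortest adequate recovery is unknown, so confirm that values stabilise.
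3. Withhold food and handling for at least four days before sampling. Note gut contents in both groups, whose feeding will differ.
4. Draw blood, euthanise, empty each segment separately and remove solids, using one procedure throughout.
5. Fit group, segment and their interaction, with fish as a random effect.
6. Approximate the seawater fraction from anterior sodium as (deck − recovered)/(seawater − recovered).

The discussion should acknowledge that recovery at the surface cannot rule out an effect of depth. She can examine stress by chasing recovered fish through gradually warming water for seven minutes. This may account for only part of the plasma rise and involves no dragging. Its effect on gut fluid is untested, so she should collect that too if numbers permit.

Her total CO₂ and precipitate masses can probably stand, as these appear little affected by capture. Without recovered fish, the ion data should be published as post-capture values and the absorption claim dropped.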